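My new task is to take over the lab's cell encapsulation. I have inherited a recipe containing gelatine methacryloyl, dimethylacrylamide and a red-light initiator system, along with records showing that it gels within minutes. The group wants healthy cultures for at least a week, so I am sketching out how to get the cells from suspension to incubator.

Ordinarily I'd work fast and rinse warm, but that heats cells while most of the dimethylacrylamide may remain unreacted, and warmth makes it much more toxic. Instead I'll cure at 4 °C and do two ten-minute washes there, each with 3 mL per 50 µL gel. Warming waits until after a final medium change. Precooling can stiffen these gels, so I'll time it consistently and measure stiffness. With the evidence still thin, I'll check survival against bench-cured gels on days 0, 1 and 7.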